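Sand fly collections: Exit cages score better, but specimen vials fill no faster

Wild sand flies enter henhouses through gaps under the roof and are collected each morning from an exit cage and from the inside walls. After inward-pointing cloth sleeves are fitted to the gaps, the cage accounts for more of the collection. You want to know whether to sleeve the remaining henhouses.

Fewer flies on the walls can raise the cage's percentage even while its catch drops. Before crediting the sleeves, divide sleeved by unsleeved nightly means for cage, wall and total counts, with confidence intervals allowing for henhouse and date. If wall counts fell without a cage increase, better capture is unproven, and the sleeves may be obstructing entry. A larger cage catch with an undiminished total makes redirection plausible. The evidence comes from mosquitoes and is mixed, so check by rotating sleeves among your henhouses before fitting more.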